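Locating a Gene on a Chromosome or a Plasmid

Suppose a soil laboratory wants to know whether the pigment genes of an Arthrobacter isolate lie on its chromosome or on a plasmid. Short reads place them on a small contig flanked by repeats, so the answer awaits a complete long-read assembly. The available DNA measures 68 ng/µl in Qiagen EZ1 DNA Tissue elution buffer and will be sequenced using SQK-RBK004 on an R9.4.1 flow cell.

The customary input of 400 ng would require 5.9 µl of this extract, yet EZ1 buffer reportedly inhibits rapid library preparation beyond 2 µl, perhaps through its sodium azide. A weak library may leave the assembly fragmented and the genes unplaced. Instead, combine 2 µl of extract with 5.5 µl of nuclease-free water. The resulting 136 ng can be used without cleanup, because about 125 ng can yield a closed chromosome. Confirm closure before assigning the genes. Evidence for the limit is slight, but separately barcoding several eluate volumes will test it.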